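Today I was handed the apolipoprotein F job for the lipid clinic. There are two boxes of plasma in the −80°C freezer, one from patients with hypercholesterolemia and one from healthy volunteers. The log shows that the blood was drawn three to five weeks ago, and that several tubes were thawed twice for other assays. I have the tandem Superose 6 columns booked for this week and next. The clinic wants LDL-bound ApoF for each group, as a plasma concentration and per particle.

I should measure ApoF in the LDL peak and report it without correction.

The freezer did make me pause. When plasma spends many months or years at −80°C, ApoF leaves LDL and turns up at about 96 kDa, and then the original amount has to be estimated by adding those two peaks. But the distribution holds for at least two months, and my oldest tube will be only about seven weeks old when I finish. The extra thaws don't change my decision either, since the profile tolerates several cycles. The ordinary procedure will do.

1. I'll measure plasma lipids first, because filtration can take out as much as half the triglyceride.
2. I'll put each thawed sample through a 0.45 µm filter, inject 400 µL and collect 1 mL fractions. Alternating patients and volunteers will spread any column drift across both groups.
3. I'll use cholesterol to find LDL, then assay ApoF across that region and far enough on either side to see where the peak ends. The valley after LDL will be my boundary, which keeps out the HDL-associated ApoF at 470 kDa.
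4. I'll multiply each LDL fraction's ApoF concentration by its volume and add the amounts. Dividing by 0.4 mL gives LDL-bound ApoF per milliliter of plasma.
5. I'll measure apoB over the whole LDL peak and divide moles of ApoF by moles of apoB to get the per-particle figure.
6. As a routine recovery check, I'll assay the full profile on the first runs and compare its total with unfractionated plasma. Losses should be below about 10%.

For the healthy group, something around 1 µg/mL would be plausible, though that is only a rough guide. I'll give the clinic both measures as direct LDL-peak values, with the draw dates and run dates alongside.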